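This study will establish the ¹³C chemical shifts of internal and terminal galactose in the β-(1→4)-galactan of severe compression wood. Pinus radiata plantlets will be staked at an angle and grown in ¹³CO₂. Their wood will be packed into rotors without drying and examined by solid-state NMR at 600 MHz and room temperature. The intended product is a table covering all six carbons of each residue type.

Assignments will come from differences between compression and opposite wood in cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra. INADEQUATE would leave most of the table empty. Whichever polarisation is used, it shows only broad backbone signals near 78.5 and 74.5 ppm and partly resolved terminal C4 and C5, even in undried wood.

1. We will collect labelled opposite wood at the same harvest and pack it separately. The whole analysis depends on having this reference.

2. We will acquire a 2D ¹³C–¹³C CP-PDSD spectrum of each tissue under identical conditions. Mixing will last 30 ms, the ramped contact 1 ms, the recycle delay 2 s and indirect acquisition about 7 ms, with spinning at 12 kHz.

3. Both datasets will receive 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect dimension.

4. We will extract slices at the two galactose C4 positions, which are 78.5 ppm for 4-linked residues and 69.5 ppm for terminal residues.

5. For each position, we will compute difference = compression slice − k × opposite slice, initially choosing k to equalise cellulose C4 at 89 ppm.

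6. We will repeat the calculation with larger and smaller k. An assignment will require a full galactose pattern whose positions do not change. The backbone should show C1 near 105 ppm, C2, C3 and C5 at about 72–75 ppm, and C6 near 62 ppm. Broad lines are expected and will not be grounds for rejection.

7. Sugar analysis of spare wood will provide independent support for the presence of galactan.

Difference intensities will not be converted into contents, because CP favours rigid material and the reference both contains some galactan and differs in other polymers. The final table will therefore report the two sets of shifts without abundances.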